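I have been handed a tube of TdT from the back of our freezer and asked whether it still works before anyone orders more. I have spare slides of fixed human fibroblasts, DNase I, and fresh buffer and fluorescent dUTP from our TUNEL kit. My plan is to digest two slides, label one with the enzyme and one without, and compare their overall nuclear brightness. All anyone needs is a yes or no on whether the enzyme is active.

Is overall brightness a fair test? It would be a poor guide if I were choosing conditions for imaging individual breaks. In fixed human cells, long reactions with bulky dye-dUTP and little natural dNTP are reported to give more signals, and those have not been shown to be genuine breaks. For that job I would rank conditions by damaged minus untreated counts.

But I only have to say whether this enzyme adds nucleotides. DNase supplies plenty of 3′ ends, and labelling at a nick, a fork or a double-strand break proves activity equally well. The slide without enzyme accounts for stuck dye and autofluorescence. My simple comparison answers the question, so these are my steps.

1. I'll permeabilize both slides as the kit directs and rinse them.
2. I'll treat both with DNase I in its own buffer, for about 30 minutes at room temperature, and wash thoroughly.
3. I'll equilibrate them in TdT reaction buffer while I make one labelling mix at the kit's concentrations.
4. I'll split the mix, adding the old enzyme to one half and an equal volume of buffer to the other.
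5. I'll cover the cells and incubate for the normal hour at 37 °C, in a dark, humid chamber.
6. I'll stop the reaction, wash, counterstain with DAPI and mount.
7. I'll set the exposure on the enzyme slide, avoiding saturation, and photograph several fields from each slide without changing it.
8. I'll outline the nuclei using DAPI and compare their mean label intensity.

An active enzyme should make nearly every nucleus plainly brighter than those on the control. Two dark slides could also mean failed digestion, so in that event I'll repeat with fresh DNase and a borrowed working TdT alongside. If the enzyme slide lights up and its partner stays dim, I'll mark the tube as active and keep it.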